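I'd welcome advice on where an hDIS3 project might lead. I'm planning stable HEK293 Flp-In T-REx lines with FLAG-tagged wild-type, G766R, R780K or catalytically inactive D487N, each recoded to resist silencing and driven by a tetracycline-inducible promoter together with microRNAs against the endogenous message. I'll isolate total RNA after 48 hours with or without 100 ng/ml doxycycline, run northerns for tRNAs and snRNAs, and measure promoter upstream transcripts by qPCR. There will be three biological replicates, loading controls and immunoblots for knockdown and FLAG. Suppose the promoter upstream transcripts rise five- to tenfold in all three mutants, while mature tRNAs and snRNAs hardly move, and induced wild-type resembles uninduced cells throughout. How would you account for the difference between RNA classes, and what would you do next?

The difference follows from how these RNAs turn over. Promoter upstream transcripts are made continually and destroyed rapidly, largely by hDIS3 in the nuclear exosome, so slower decay raises their levels within hours. Mature tRNAs and snRNAs are abundant, protected by folding or bound proteins, and last for days. The exosome mainly handles their precursors and defective copies, which contribute little to the mature band.

Could 48 hours simply be too short to reveal an effect on such stable RNAs? It could hide a subtle one, but growing HEK293 cells double roughly daily, so a severe production failure should begin to dilute those pools. Nor would a later change undo the early response you see. The unchanged wild-type line argues against doxycycline, the tag or the microRNAs being responsible.

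Provided the immunoblots show comparable replacement, I would conclude that G766R and R780K impair exonucleolytic decay, resembling D487N in this assay, while mature tRNA and snRNA levels depend little on that activity over this period.

Next, I would confirm slower decay by measuring promoter upstream transcript half-lives with a 4-thiouridine pulse-chase, and reprobe the northerns for precursors and extended forms. Sequencing rRNA-depleted RNA with spike-ins would then define the full range of substrates, and assays of purified proteins on single-stranded and structured RNA would show whether the two variants are inactive, slow or prone to stalling.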